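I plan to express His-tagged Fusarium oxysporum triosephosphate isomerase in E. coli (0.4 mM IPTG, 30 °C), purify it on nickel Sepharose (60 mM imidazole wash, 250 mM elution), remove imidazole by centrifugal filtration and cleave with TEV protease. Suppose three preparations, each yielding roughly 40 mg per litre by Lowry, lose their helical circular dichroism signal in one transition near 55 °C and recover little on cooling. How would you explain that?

Your helical CD signal, usually followed at 222 nm, reports on the peptide backbone of everything in the beam, roughly in proportion to mass and helicity. Residual E. coli proteins and any TEV left in the sample will therefore contribute, and Lowry will count them too. To produce the main transition, though, they would have to make up much of the sample and melt together. With roughly 40 mg per litre recovered after a stringent 60 mM imidazole wash, your enzyme should dominate. TEV is normally only a few percent by mass and is rich in beta structure. If the isomerase were absent or already unfolded, you would expect a low yield or a weak, broad melt. A gel showing a dominant band near 27 kDa would confirm the composition.

The signal can also fall because protein aggregates, scatters light or settles out of the beam. That could well contribute here, but in a folded enzyme heated to this temperature it normally follows unfolding, so it affects the shape and midpoint more than the interpretation. Residual imidazole absorbs in the far ultraviolet, but it would mainly add noise and would not produce a sharp, irreversible transition.

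I would explain your result as cooperative, largely irreversible thermal denaturation of the fungal isomerase. The enzyme is normally a dimer of helix-rich barrels whose stability depends on subunit contacts, so dissociation and unfolding can appear as one step. The exposed hydrophobic surfaces then aggregate or misfold, preventing recovery on cooling. Report about 55 °C as an apparent melting temperature, along with the buffer, protein concentration and heating rate. A single transition does not prove two-state equilibrium, so do not extract an unfolding free energy from it. Turbidity or loss of soluble protein after heating would support aggregation, and a lower midpoint with slower heating would show kinetic control.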